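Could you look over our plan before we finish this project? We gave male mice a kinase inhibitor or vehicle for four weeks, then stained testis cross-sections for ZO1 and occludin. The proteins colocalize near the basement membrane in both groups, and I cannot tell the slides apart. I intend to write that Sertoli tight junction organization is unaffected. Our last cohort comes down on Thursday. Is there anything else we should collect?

Collect intact tubules, and hold that sentence until you have seen them face-on. Sections catch the junctional network edge-on, where even severe fragmentation can leave normal-looking basal colocalization.

1. Decapsulate one fresh testis per mouse and tease it apart in PBS. Treat with 1 mg/ml collagenase for 5 minutes at room temperature, then wash.
2. Fix for 5 hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂.
3. Wash, permeabilize, block and stain the whole tubules for ZO1 and WT1.
4. Take confocal stacks through the junctions nearest the coverslip and make maximum-intensity projections. Leave out the opposite wall, which could mask breaks.
5. Check whether ZO1 runs continuously along Sertoli borders, sampling several regions per mouse because junctions change with stage.

Process vehicle tubules alongside. If their network is broken, suspect the preparation. Section the second testis for claudin-11, claudin-3 and JAM1, since the last two can move while ZO1 stays put.

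For now, write only that both proteins remain basal. Even continuous outlines would not prove sealing, and sensitivity to mild defects is unknown.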